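Detergent has a simple job in antibody staining, which is to let the antibodies in. In cultured cysts of the parasite Toxoplasma, however, keeping it in every buffer can also extract a protein from the rim of older cysts. You then think that the protein moves inward with age.

Now consider harvesting cells from heart tissue with a protease. In serum-free medium, later harvests can dwindle although cells still emerge, probably because the enzyme has also removed the dish's sticky coating. Both times, a helpful step seems to carry off something easily dislodged, and biology takes the blame.

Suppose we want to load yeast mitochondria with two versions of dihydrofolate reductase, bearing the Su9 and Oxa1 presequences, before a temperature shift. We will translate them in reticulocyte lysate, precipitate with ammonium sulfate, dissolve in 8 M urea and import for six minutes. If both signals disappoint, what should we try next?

Ask what our own helpful step might carry off. Precipitation and urea stand where the detergent and protease stood, and the easily dislodged material is probably targeting factors from the lysate, though that is less certain for Su9. Both presequences are strong, and both import less well after this treatment. We might wrongly dismiss two excellent substrates.

You can recoat a dish, but here it is simpler to avoid the loss altogether. Skip precipitation and urea, and leave each precursor in undiluted lysate. Warm the mitochondria for ten minutes at 30°C with ATP and NADH, each at 2 mM, then add the lysate and mix straight away. Compare absolute protected signal with a denatured portion of the same translation, and return to urea only for a substrate that gains from it.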